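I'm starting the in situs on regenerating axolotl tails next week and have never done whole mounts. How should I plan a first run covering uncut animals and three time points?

Keep the first run small: one gene of interest, one proven positive probe and a sense control, using DIG probes and a protocol already used on axolotl. Try uncut, 1, 3 and 7 days after amputation, which cover wound healing through blastema growth. Allow five tails per group for your gene and two for each control, making 36, plus spares.

Use size-matched larvae of about 2 cm, preferably white or albino. Amputate now, staggering the cuts so that everything is collected together. Take the regenerate with 2 to 3 mm of stump, fix overnight in 4% PFA at 4°C, and dehydrate into methanol for at least a night at minus 20°C.

Then allow a working week:

- On day one, rehydrate, bleach if pigmented, and treat with proteinase K, starting around 10 µg/ml for 15 to 20 minutes at room temperature. Refix for 20 minutes, prehybridize for a few hours, and hybridize overnight at 60 to 65°C with about 0.5 µg/ml probe.
- On day two, do the hot SSC washes, block, and incubate overnight at 4°C in anti-DIG-AP at about 1:3000.
- On day three, wash at least six times for an hour each, then overnight.
- On days four and five, develop in BM Purple or NBT/BCIP in the dark, checking every 30 minutes at first. Stop all groups for a given probe together, then postfix and photograph in glycerol.

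Digestion is the step most likely to need adjusting, because the fin and blastema are much more delicate than the stump. Try 10, 20 and 30 minutes on spare healed tails with the positive probe. Shredded fins mean too much, while staining only at the surface suggests too little. Mesh baskets help avoid damage during changes.

Wound edges and the notochord can trap stain, so compare with the sense control at each time point. An uncut or healed notochord can also look falsely blank, because reagents enter poorly unless it is cut open. That happens in Xenopus and may apply to axolotl, so if the notochord matters, develop some spares for about 24 hours with sense controls. If deep tissue stays blank, switch to hybridizing on cryosections, which are also better for larger animals.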